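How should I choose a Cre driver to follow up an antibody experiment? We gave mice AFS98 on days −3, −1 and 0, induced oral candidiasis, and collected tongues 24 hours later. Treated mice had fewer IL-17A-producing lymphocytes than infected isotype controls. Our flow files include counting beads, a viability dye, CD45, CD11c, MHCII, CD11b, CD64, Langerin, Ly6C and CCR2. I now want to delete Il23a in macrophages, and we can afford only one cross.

Best answer: Choosing a macrophage driver now could commit you to the wrong cell. In the acutely infected tongue, this short CSF1R blockade largely removes Langerin⁺ dendritic cells (DCs), while Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells stay near control numbers.

Reanalyze your files before ordering mice. Gate live CD45⁺CD11c⁺MHCII⁺ cells, divide them into four subsets by Langerin and CD11b, and use the beads to compare cells per tongue with your infected controls. Count Ly6C⁺CCR2⁺ monocytes separately, since their arrival could hide a loss of residents. Leave CD64 out of your macrophage definition. Tongue Langerin⁺ DCs are CD64-high, so their disappearance would be scored as macrophage depletion.

If the loss is confined to Langerin⁺ cells, choose a driver that targets them and verify recombination in the tongue. They supply IL-23, IL-1β and IL-6, making them the leading explanation for your phenotype.

The cross is still a real test. Evidence for this depletion pattern is limited, the antibody might alter surviving cells, and your gate says nothing about macrophages outside it.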